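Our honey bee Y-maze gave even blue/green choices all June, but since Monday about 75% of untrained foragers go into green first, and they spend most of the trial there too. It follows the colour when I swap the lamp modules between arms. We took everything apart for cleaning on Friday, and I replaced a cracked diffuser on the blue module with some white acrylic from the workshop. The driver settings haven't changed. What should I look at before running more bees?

Check the replacement diffuser first. Workshop white acrylic can transmit much less light than a proper diffuser, so your blue arm is probably dimmer now and the bees are heading for the brighter one. Some grades also absorb strongly in the violet and UV, which matters if your blue LED has a short peak wavelength.

Measure both modules from the decision point at bee height, ideally with a spectrometer. If you have no June readings, compare blue through the acrylic and through the cracked diffuser, or borrow the green module's diffuser. A photodiode or lux meter will do for comparing diffusers on the same LED, but lux cannot tell you whether blue and green match for a bee.

The best fix is to fit the original material to both modules. Failing that, put the same acrylic on both and adjust the drivers to restore June's output.

If the acrylic transmits about as well as the original, look for a shifted LED, loose connector or missing filter after reassembly. Cleaning may also have brightened a dusty green module.

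Before resuming, run 30 to 40 fresh, untrained bees with green on each side equally often, checking both first choice and time. Keep the trials since Monday separate, and record the new light readings for checking after each cleaning.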